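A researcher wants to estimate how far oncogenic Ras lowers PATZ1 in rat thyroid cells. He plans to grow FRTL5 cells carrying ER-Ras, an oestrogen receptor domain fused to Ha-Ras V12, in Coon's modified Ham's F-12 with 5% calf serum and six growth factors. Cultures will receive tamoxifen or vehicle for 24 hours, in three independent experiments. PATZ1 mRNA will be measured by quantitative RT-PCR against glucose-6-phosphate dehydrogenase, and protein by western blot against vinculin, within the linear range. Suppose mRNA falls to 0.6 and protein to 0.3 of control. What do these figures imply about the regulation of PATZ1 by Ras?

The receptor domain keeps Ras inactive until tamoxifen binds, so the comparison shows the first day of Ras signalling. Tamoxifen could act independently, which treating parental cells would reveal, but at the usual submicromolar inducing doses it is a far less likely cause of a threefold fall than oncogenic Ras.

The figures therefore indicate that Ras lowers PATZ1 mRNA by about 40% and protein by about 70%. Protein per transcript has halved (0.3/0.6), so the mRNA decrease alone is unlikely to explain the loss. This points to additional control through reduced translation or faster protein degradation. Repression by a microRNA would fit, although these measurements do not identify the mechanism.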